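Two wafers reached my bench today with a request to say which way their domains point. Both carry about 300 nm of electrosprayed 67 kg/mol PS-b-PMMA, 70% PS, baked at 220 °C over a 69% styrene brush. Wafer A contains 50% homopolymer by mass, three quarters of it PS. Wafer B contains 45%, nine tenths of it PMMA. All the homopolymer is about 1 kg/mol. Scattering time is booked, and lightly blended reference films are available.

I need the shapes first. Total PS is (1 − h)f + hs, with h the homopolymer fraction, f the copolymer's PS fraction and s the additive's. A comes to about 0.73, suggesting cylinders, and B to 0.43, suggesting lamellae. Both loadings should still permit order.

Neat copolymer rules would make A vertical and B horizontal. I predict the reverse, because chains this short probably accumulate at the substrate. In A, horizontal cylinders put the abundant PS homopolymer against a brush that likes it. In B, horizontal layers would deny a great deal of PMMA homopolymer access, so mostly vertical lamellae should win, even at this thickness.

At the beamline I will establish the primary peak q* by following it from the references. A should show its dominant in-plane peak near 0.866q*. B should show in-plane peaks at integer multiples of q*, and any ring would reveal randomly oriented material. Flat lamellae can hide behind the beamstop, and the evidence for my prediction is limited, so I will also section both wafers.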